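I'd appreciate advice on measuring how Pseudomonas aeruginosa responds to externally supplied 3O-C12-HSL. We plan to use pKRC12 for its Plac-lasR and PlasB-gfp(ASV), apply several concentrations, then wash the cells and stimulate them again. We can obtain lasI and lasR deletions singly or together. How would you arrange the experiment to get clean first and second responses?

Most people would reach for the double deletion, trust the plasmid to supply LasR, and give the tagged GFP an hour or two to clear. Both assumptions fail in PUPa3, where the reporter needs chromosomal lasR and fluorescence takes many hours to disappear. Results aren't uniform between laboratories, so verify the behavior in your strain.

Begin with the single ΔlasI mutant. Compare any lasR deletion against it, reading fluorescence and OD for at least six hours with and without signal, and accept that deletion only if the plasmid restores its response.

Then titrate logarithmically from roughly 1 nM to 10 µM or beyond. Make sure the curve plateaus before concentrating doses near its midpoint. Allow at least six hours for induction, and record intensity, fraction ON and growth.

Finally, transfer cells from a low and a high dose into signal-free growth medium and watch them fade, since recovery depends on dose. Apply the second stimulus only after the interval each needs to regain baseline.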